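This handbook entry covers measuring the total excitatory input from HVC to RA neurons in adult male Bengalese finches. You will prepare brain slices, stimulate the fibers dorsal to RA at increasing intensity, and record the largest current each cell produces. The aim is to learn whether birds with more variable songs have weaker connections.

Straight parasagittal slices are customary, but in male zebra finches they may yield smaller maximal currents than slices tilted 26°. Test that angle before borrowing it.

1. Take a few birds of one age, since age can change the currents.
2. Cut one hemisphere straight and the other glued dorsal side down on a 26° ramp. Alternate side and order to balance their effects.
3. Record maximal and single-fiber currents in several cells per slice, since cells vary.
4. If tilting consistently raises maximal currents with similar single-fiber currents, it recruits more inputs, so use it throughout. Otherwise, check the tilt's direction, then keep whichever plane recruits more.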